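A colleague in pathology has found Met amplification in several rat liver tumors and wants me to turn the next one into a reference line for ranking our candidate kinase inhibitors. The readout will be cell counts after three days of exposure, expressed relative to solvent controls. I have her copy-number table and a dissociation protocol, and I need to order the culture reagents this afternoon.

Recombinant HGF goes on the order. Cells with surplus Met can still depend on this ligand, whatever serum, EGF and insulin they receive. If they scarcely multiply, even our best compound could rank as inactive. I will include 250 ng/mL from the first dish onward, then test every compound against solvent in both supplemented and unsupplemented wells, ranking only where controls expand. The idea has modest support in mice and mixed support elsewhere, so a side culture lacking HGF will show me whether these rat cells really need it.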